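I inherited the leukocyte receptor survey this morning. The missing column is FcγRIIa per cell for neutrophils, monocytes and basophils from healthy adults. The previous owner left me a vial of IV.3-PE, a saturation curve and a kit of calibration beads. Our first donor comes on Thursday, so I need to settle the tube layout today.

Basophils worry me, because their abundant FcγRIIb will also catch saturating IV.3 and inflate the count. Less antibody would miss IIa, and Fc block, which I can keep once validated, won't fix this. I'll give cold cells unlabeled aglycosylated 2B6 (N297Q), 10 µg/mL for about 15 minutes, to cover IIb, then add IV.3 without washing. That goes for every measurement tube, since a single check would leave the error in all the others. Findings elsewhere are mixed, so I'll confirm that 2B6 nearly erases B-cell staining and spares monocytes.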